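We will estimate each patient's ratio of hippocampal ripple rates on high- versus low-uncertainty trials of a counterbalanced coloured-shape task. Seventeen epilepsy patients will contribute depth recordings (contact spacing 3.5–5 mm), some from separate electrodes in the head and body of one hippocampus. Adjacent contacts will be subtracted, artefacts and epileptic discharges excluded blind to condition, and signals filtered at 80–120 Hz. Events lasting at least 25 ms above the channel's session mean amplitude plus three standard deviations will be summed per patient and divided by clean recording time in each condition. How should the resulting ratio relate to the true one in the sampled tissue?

I start with where this detector comes from. Amplitude thresholding was developed on resting and sleeping rodent hippocampus, where ripples are sparse, brief and stand out from a steady background. Awake human ripples are less distinct, so I wonder about false detections, which would pull the ratio towards one. However, noise in a 40 Hz band typically stays above this threshold for only about 10 ms. Requiring 25 ms leaves roughly one false event a minute, against perhaps ten or more ripples, so dilution should be modest. A condition-dependent background could bias detection, but nothing here indicates one, and the threshold is shared and discharges are excluded blind.

Could head and body electrodes count the same ripple twice? Sometimes they could, although ripples are mostly local and bipolar subtraction suppresses distant sources. Duplication also multiplies both conditions' counts and cancels in the ratio. Even if duplicates added 10% in one condition and 15% in the other, the ratio would shift by under 5%, and I see no reason to expect such a difference.

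I therefore expect each ratio to track the true one in the sampled tissue, perhaps slightly closer to one, even though absolute rates depend on the detector and channel count.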